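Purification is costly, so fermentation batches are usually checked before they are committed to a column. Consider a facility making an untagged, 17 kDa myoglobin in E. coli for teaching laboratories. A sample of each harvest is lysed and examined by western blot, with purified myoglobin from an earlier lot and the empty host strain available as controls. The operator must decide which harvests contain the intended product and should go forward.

Judge each harvest against myoglobin added to empty-host lysate. Small proteins can migrate more slowly amid cell contents, so comparison with pure material risks discarding sound batches. Match growth conditions, cell load and band intensity, and add the standard before sample buffer. Every gel, including the first, should carry pure standard, spiked host, harvest and host alone. Advance harvests whose band matches the spiked lane and is absent from host alone. Evidence for the slowing is limited to another protein in one gel system, so establish any offset and tolerance by repeating the first two lanes.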